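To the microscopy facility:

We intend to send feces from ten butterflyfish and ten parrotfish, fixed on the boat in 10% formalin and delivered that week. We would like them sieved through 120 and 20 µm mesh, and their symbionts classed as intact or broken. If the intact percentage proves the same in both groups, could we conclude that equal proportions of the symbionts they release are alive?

Thank you for asking in advance. Your request settles for an indirect measure on preserved material, and preservation often spares more than people expect. Spiders stored at room temperature in strong ethanol can yield thousands of gene sequences from their RNA, probably because dehydration slows its decay.

In your tubes, the overlooked information is which cells were already dead. These can look intact, so both percentages would probably be too high as estimates of viability, perhaps unequally. A tie could conceal a real difference.

You needn't collect differently. Though the evidence is slim and the mechanism unknown, Symbiodiniaceae fixed alive in this formalin reportedly still resist trypan blue, while dead ones absorb it. We would add two volumes of 0.4% dye to three of filtrate, wait five minutes, and calculate the golden-brown fraction for each fish. Please include healthy and heat-killed symbionts fixed on the same day, so that we can confirm they read brown and blue respectively.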